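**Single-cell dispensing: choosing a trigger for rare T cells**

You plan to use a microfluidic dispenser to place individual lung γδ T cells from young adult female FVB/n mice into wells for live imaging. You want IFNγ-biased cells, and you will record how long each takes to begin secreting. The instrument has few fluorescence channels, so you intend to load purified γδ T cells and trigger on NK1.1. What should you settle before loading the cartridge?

**Likely problem:** This trigger will probably favor IL-17-biased cells. NK1.1 staining is stronger on the IFNγ-biased CD27⁺ subset in C57BL/6J, but on the CD27⁻ subset in FVB/n, notably lung Vγ6⁺ cells. The reversal is known for clone PK136 in lungs and lymph nodes of young adult females from one colony. A dispenser reads the same stain as a conventional sorter, so expect the same difficulty.

**What to do:** Test the trigger against cytokine production on an analytical cytometer.

1. Pool lungs for a pilot. Conventional sorting gives roughly 5,000 γδ T cells per lung, and only a minority are CD27⁺. Prepare C57BL/6J cells as a reference.
2. Assemble a panel with a viability dye, CD3, TCRδ, NK1.1 (PK136) and CD27 (LG.3A10). For CD27, use PE/Dazzle594 at 1:400 or BV510 at 1:200.
3. Incubate cells with PMA, ionomycin and brefeldin A for three hours. Leave a portion unstimulated to show background and any shift in the markers.
4. Stain the surface markers, then fix, permeabilize and stain those same cells for IFNγ and IL-17A.
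5. Gate live CD3⁺ TCRδ⁺ events, setting boundaries with fluorescence-minus-one controls. If the C57BL/6J reference appears reversed, inspect your staining and gates before going further.
6. Compare each marker's positive fraction with the entire γδ population. Reject the marker unless the IFNγ⁺ percentage rises and the IL-17A⁺ percentage falls. This identifies a useful trigger but does not explain the strain difference.

**Choosing the trigger:** CD27 is a candidate whose purity and recovery in FVB/n are not yet established. Cells low in Cd27 also carry Ifng transcripts, so some producers may go to waste. Allow spare wells for cells that never secrete. When the pilot rejects NK1.1 and supports CD27, stain a fresh, unfixed preparation and dispense on CD27 with no NK1.1 requirement.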